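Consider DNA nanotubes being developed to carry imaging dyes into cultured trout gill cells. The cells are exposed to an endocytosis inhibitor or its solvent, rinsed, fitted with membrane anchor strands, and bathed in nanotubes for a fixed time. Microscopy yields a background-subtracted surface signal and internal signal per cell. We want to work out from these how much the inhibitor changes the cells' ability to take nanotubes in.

Let B be the amount bound and k the entry rate per bound tube. If B is roughly steady and little internal material is lost, the amount inside after time t is U ≈ kBt.

The bath keeps supplying tubes, so B + U has no fixed total, and lowering k need not raise B. Pretreatment can actually lower B, even with artificial anchors. We should therefore anticipate decreases in both signals.

Define S as treated surface signal divided by solvent surface signal, and I likewise for internal signal. Dye brightness and time cancel, giving

I ≈ (k treated/k solvent) × S.

Thus I alone mixes attachment with entry, while I/S estimates the relative entry rate. If I is about equal to S, no change in k is needed to explain the data.

In practice, uptake can rise less than proportionally with binding, so I/S is only approximate. Vary the tube concentration on solvent-treated cells, plot U against B, and ask whether inhibited cells sit beneath the curve.

The binding loss rests on narrow evidence from mammalian cells. Test it in gill cells by comparing attachment on ice after each pretreatment.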